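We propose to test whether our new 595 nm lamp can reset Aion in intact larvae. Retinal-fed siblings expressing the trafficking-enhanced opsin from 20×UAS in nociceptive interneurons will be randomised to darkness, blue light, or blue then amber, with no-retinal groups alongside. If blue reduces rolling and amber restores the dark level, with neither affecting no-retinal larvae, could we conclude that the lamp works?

Pairing efficient delivery with heavy expression can disturb cells before activation. This opsin does so from 20×UAS, for unknown reasons, and studies needing normal nociception should start with 5×UAS. Your dark group may well roll less than wild type.

Your question, however, concerns only the lamp. All three retinal-fed groups share any baseline defect, so it cannot explain why amber reverses the effect of blue. The supposed result would support your conclusion. Keep this line, probe every group at the same delay, and report the lamp's intensity and exposure time as effective for resetting.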